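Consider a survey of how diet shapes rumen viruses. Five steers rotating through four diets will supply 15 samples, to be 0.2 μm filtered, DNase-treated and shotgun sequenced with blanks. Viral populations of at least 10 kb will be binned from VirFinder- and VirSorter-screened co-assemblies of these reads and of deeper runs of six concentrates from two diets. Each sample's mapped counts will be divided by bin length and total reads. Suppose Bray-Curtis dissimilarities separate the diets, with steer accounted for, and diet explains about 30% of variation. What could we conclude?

The reference may favour the two deeply sequenced diets, whose rarer viruses are more likely to reach 10 kb. Yet every sample contributes to the assemblies and is mapped against the same bins. If the diets had identical communities, their reads would map equally well, however lopsided the reference. Uneven representation can distort the size of a real difference, but can hardly create one.

VirFinder and VirSorter rely on resemblance to known viruses, largely tailed DNA phages of cultured hosts. Rumen viruses are poorly catalogued, so some will be missed, as will large particles retained by the filter. Tailed phages are nevertheless abundant in the rumen, and the same screen applies throughout, so this mainly limits the scope of the finding.

Dividing by total reads assumes a broadly similar viral fraction across samples. Rumen fluid contains vesicles and very small cells that can survive filtration and protect their DNA. If these varied with diet, all bins would be scaled together, which Bray-Curtis registers. A twofold shift alone gives a dissimilarity of 0.33, but treatment should remove most cellular DNA, and turnover of phages with their diet-sensitive hosts is the likelier driver. Rescaling each profile to sum to one would check this readily.

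The reasonable conclusion is that diet shifts the composition of the recoverable rumen DNA virus community, beyond differences between steers, plausibly through its bacterial hosts. The 30% applies to these assembled populations and, if unadjusted, overstates the effect with four diets and only 15 samples. It does not establish changes in absolute viral numbers.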